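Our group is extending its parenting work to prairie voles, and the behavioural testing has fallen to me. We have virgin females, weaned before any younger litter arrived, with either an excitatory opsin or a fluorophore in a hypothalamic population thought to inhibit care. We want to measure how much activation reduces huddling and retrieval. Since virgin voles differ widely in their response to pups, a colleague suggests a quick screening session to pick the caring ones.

I must have the laser on when each female first meets pups, which rules out screening. An unstimulated introduction could teach care that activation cannot undo, hiding real suppression. I will give both groups brief ON, OFF, ON tests with identical light and spacing, then test the group-by-session interaction, looking for controls to improve and opsin females to decline in the final session. This reasoning rests on sparse evidence from one mouse circuit, so if animals allow, I will first pilot ON-first against OFF-first in separate naive voles.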